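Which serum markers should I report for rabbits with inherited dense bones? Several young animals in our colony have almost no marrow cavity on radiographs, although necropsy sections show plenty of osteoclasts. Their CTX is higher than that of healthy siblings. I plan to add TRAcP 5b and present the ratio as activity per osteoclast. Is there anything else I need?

Add a direct resorption assay and base your conclusion on that. Since marrow is scarce, differentiate spleen precursors from affected and healthy siblings on bone slices. Compare resorbed area per osteoclast, counting multinucleated TRAP-positive cells in parallel wells.

Mice with nearly inactive osteoclasts can have more than double the normal CTX, probably through sheer cell numbers. Your ratio may not correct this, because a fault that blocks resorption can also suppress TRAP release and shrink the denominator. That evidence comes from mice, so establish the cultures with healthy rabbit cells first.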